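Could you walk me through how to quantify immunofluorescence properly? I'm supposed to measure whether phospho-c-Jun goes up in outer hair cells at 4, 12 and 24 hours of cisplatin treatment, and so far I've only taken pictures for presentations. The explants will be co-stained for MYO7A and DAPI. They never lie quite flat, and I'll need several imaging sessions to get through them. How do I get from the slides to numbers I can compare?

Measure mean nuclear phospho-c-Jun in confocal stacks, selecting cells without looking at that channel.

1. Stain together, adding phalloidin and including time-matched untreated controls and a no-primary control.
2. Set laser power and gain so your brightest sample doesn't saturate, then fix all settings. Spread every group across sessions.
3. Image the same cochlear region in 1 µm steps, spanning the bundles and all outer hair cell nuclei.
4. Working blind on raw files in Fiji, outline DAPI nuclei beneath outer hair cell bundles or cuticular plates. Cisplatin can fade MYO7A in intact cells by 24 hours, especially at high doses, so don't select by it or normalise to it. Measure each nucleus at its central plane, which handles tilt and avoids projecting in Deiters' cell signal.
5. Subtract background, average 30 to 50 cells per explant, and normalise to that session's controls.
6. Compare treatment and time by two-way ANOVA, with animals as replicates.

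Record cell counts too, because by 24 hours you may be measuring only survivors.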